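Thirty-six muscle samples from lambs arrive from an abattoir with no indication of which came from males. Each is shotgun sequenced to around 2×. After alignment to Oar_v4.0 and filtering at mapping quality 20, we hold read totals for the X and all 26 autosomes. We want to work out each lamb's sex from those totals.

The count N on a chromosome is roughly proportional to sequencing effort, length L, copy number and the efficiency with which its reads map and pass filtering.

Forming rᵢ = (N_X/L_X)/(Nᵢ/Lᵢ) for autosome i cancels length and effort. Call the mean of these ratios Rx, with SE = SD(rᵢ)/√26. Then

Rx ≈ (X copies/2) × b,

where b is the recovery of X reads relative to autosomal reads.

The familiar 1.0 and 0.5 follow only if b = 1. On Oar_v4.0, b is roughly 0.75 for females and 0.85 for males, giving Rx near 0.74 and 0.42. Incomplete assembly is the suspected, untested explanation. Since effort has cancelled, more reads cannot lift a typical female past the human threshold of 0.80.

Copy number still separates the sexes almost twofold, so the boundaries should come from the data. Plot the lambs, establish that two modes exist, find their centres by two-cluster k-means and put two boundaries between them. Here, begin with XX if Rx − 1.96 × SE > 0.65 and XY if Rx + 1.96 × SE < 0.50, otherwise making no call.

These values are tentative, so check them with known-sex animals. Because b depends on processing, another assembly or filter needs its own calibration.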